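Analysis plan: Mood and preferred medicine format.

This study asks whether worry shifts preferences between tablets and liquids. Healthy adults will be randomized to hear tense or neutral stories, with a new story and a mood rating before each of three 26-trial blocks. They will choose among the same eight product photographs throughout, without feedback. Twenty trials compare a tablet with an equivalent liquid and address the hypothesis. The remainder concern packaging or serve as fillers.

All twenty tablet-versus-liquid trials will appear in block one, alongside six necessary fillers. The preregistered primary test will compare the groups' choices in that block. We will avoid equal allocation because later stories may renew reported worry while affecting choices much less, reducing the pooled effect by perhaps a third to a half. Packaging trials will follow and may underestimate mood effects.

Because this decline is not firmly established, a pilot with counterbalanced items will track choice differences by block. Mood ratings will not count as evidence that the behavioral effect persists.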